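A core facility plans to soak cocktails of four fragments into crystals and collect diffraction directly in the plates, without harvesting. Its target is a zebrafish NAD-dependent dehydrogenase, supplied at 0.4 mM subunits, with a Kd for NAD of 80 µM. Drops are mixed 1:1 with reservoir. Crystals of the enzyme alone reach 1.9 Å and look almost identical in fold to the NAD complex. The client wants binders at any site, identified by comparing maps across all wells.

A ligand stands out in a comparison of many maps only where the unbound protein looks the same from crystal to crystal. This holds for cocktails and in-plate collection too.

Question 1. Which form of the enzyme should be screened?

Answer. The NAD-bound form is the default. Without cofactor, the surrounding loops may vary between crystals, and PanDDA will flag that variation as events that can swamp real ligands. Good resolution and a matching fold do not exclude this. Compare the structures near the NAD site for missing residues, weak density and high B-factors, and choose holo if NAD orders the region or the answer is unclear. Even a client who welcomes any site loses little, because NAD-pocket ligands are likely to be unselective. Reserve apo for targeting that pocket or for a demonstrably clean background, and consider clustering its datasets by conformation.

Question 2. How should the crystals be prepared?

Answer. Add 5 mM NAD to the protein before dispensing, optionally leaving it on ice for 15–30 minutes. Omit substrates and inhibitors. Mixing gives 2.5 mM NAD and 0.2 mM subunits, so free NAD, L, is about 2.3 mM. Occupancy is L/(L + Kd) = 2.3/2.38, or 97%, above the 95% goal. Run a mock soak under the planned conditions, such as 10% DMSO for 24 hours, and confirm cofactor density and loop order. Supplement the soak with NAD if occupancy falls.

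Question 3. How can the facility tell whether the results are trustworthy?

Answer. Support for this choice is limited to one enzyme, so pilot PanDDA on about 40 solvent-only crystals and several cocktails. Events returning to the same loops, particularly in controls, indicate heterogeneity. Complete the ground-state model, then change the protein state if they remain. In the full screen, inspect spare density beside convincing ligands for real conformational changes. Treat weak hits cautiously, and assay inhibition separately.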